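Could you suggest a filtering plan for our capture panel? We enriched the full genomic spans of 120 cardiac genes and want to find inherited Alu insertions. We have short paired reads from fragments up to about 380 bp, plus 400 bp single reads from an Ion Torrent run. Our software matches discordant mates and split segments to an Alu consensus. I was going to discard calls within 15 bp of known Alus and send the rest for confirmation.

Capture retains two artifacts that your margin would miss.

First, clear all calls within 200 bp of 7SLRNA annotations. Alu originated from 7SL, so these loci can mimic it while being absent from Alu tracks.

Next, sort by support. Ordinary pairs can bridge into a reference Alu and appear discordant, so drop pair-only calls within one fragment length, here 380 bp, of one. Uniquely anchored long split reads avoid that problem and need no wide Alu mask.

These distances are untested on your panel. Check them against known positives and look for excess calls just outside each window.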